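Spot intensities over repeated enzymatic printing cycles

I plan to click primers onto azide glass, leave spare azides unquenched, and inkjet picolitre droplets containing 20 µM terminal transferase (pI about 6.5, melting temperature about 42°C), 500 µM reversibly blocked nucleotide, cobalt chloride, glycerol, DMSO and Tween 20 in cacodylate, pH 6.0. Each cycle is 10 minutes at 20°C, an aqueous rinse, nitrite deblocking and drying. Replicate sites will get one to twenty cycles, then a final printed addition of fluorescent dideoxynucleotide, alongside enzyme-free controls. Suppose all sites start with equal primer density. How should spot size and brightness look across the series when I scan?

Each primer accepts one fluorescent terminator regardless of length, so efficient cycling on an unchanged surface would give roughly equal spots. But does the enzyme leave between cycles? At roughly 1 mg/ml, a droplet tens of micrometres deep holds enough to cover its footprint a few times over. Near its pI it has little charge to oppose aggregation, and azide glass is fairly hydrophobic. Tween reduces adsorption, but whatever survives the mild rinse meets acidic nitrite and drying, which can denature this marginally stable protein in place. Even slight retention matters when repeated twenty times, because it can bury primers and change wetting.

Enzyme-free controls cannot reveal that directly. Compare the series with and without a proteinase K or SDS wash after each extension, rinsing thoroughly before printing again.

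Early spots should look similar, but I would expect later ones to become dimmer, patchier and less consistent in size, probably spreading as protein makes the glass more wettable. How quickly needs testing. Controls never given enzyme should stay dark.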